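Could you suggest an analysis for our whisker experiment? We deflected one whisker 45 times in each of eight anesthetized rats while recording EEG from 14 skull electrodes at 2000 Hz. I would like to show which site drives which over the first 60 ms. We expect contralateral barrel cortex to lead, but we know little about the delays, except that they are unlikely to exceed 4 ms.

Run a General Linear Kalman Filter on each deflection separately, and average the connectivity afterward. This choice matters most. Pooling every trial into one fit is tempting, but at your rate and the usual constants, its rapid adaptation produces false links that can bury barrel cortex's lead. The fit may still look excellent, and adjusting the order alone is unlikely to help.

Use eight lags to span 4 ms, and start both adaptation constants at 0.02. From the lag matrices, build A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/2000). Influence from j to k is then |A_kj|² / Σ_m |A_km|², the squared partial directed coherence. Take its mean over deflections and your frequency band.

At barrel cortex's peak, calculate how far its summed outflow exceeds the next strongest site's. Bootstrap that margin across rats, looking for a 95% interval above zero. Also compare expected targets with equidistant controls, and check latency against physiology, allowing for this approach's lag. Support for these exact settings is thin, so confirm that nearby orders and constants agree.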